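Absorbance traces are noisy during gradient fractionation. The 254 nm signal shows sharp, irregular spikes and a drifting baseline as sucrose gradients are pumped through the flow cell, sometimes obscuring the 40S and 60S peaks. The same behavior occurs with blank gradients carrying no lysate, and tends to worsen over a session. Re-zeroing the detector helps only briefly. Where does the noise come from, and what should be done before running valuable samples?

The likeliest cause is air bubbles passing through or lodging in the flow cell. Noisy blanks rule out the lysate, and cold sucrose releases dissolved gas as it warms, so bubbles accumulate over a session.

Work through these in order:

- Clear trapped air by flushing with warm water, 70% ethanol and water again. Degas the gradient and chase solutions under vacuum for 15 to 20 minutes before use, and keep the chase at room temperature.
- Look for air entering at the piercing needle, fittings or worn pump tubing. Reseat or replace leaking parts, and prime the chase line completely.
- Remove residue, which traps bubbles and causes drift, by soaking the cell in mild detergent and rinsing thoroughly.

To tell the causes apart, warm the lamp for 30 minutes and watch the baseline with degassed water in the cell and the pump off. Jumps when you gently tap the cell suggest trapped air, while spikes only during pumping suggest a leak or uneven flow. Noise that persists in a clean, still, bubble-free cell points to the lamp or electronics.

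Before committing samples, get two consecutive smooth blanks at about 0.75 mL/min. A gentle slope is normal. Rinse between gradients, and if the noise persists, collect fractions by hand and read their absorbance at 260 nm.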